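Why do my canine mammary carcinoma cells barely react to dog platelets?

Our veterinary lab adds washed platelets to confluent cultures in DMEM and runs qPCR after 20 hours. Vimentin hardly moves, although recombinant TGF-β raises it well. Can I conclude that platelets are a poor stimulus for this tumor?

Not yet. DMEM's calcium, about 1.8 mM, can blunt induction, probably by letting platelets activate before reaching the cells. Add EGTA immediately before the platelets, testing 0, 1, 1.5, 2, 2.5 and 3.5 mM. Expect any benefit near 2 mM, roughly matching the calcium, because exceeding 3 mM can almost erase the response. Include buffer and TGF-β wells at every dose. Keep the concentration giving the strongest platelet response with both controls and attachment unchanged. The evidence is thin, so let this series decide whether it helps dog cells.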